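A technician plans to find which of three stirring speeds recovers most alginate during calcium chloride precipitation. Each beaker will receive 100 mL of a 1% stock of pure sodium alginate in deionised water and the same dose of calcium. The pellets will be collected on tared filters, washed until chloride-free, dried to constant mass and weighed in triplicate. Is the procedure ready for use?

Most readers will worry about water trapped in the gel, but drying to constant mass deals with that. The subtler question is whether everything on a filter can be assigned to one substance. When a separation catches several materials, their combined weight overstates any one of them.

This is a serious fault with mild acid or alkali extracts of brown seaweed, whose calcium pellets can be mostly other matter and exaggerate alginate severalfold. It requires, however, that other matter be available to precipitate. These beakers contain only alginate, water and simple salts. There is no fucoidan or other seaweed material, and washing removes the soluble salts.

The pellet is therefore calcium alginate, and a heavier one means greater recovery. The technician should proceed as written, subtract each filter's tare, and compare the mean dry masses at the three speeds against their scatter.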